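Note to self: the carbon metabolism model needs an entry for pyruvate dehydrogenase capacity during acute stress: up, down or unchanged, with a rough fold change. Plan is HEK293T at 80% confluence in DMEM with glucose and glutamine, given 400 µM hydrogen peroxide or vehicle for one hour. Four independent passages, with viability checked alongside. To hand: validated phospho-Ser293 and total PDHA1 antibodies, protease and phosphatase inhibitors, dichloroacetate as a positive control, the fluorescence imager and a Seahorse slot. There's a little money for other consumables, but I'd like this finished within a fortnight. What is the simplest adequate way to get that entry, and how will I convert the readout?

The antibodies make a phospho-Ser293 to total PDHA1 ratio tempting, but converting it to capacity assumes that every complex unphosphorylated at that site is equally active. Is that true after an hour in peroxide?

It may well not be. Ser232 and Ser300 also inhibit E1, and turnover requires E2 and E3 as well. The lipoyl groups on E2 are vulnerable to oxidative modification, while peroxide can also inhibit the kinases acting on E1. Phosphorylation could therefore fall, suggesting activation, even as the complex loses activity, though labs' results on this are mixed. Dichloroacetate would confirm that the blot responds, and viability would show that the cells survived, but neither would expose that wrong sign. Even without damage, halving phosphorylation does not imply doubling activity, because the starting occupancy is unknown.

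Would the Seahorse do better? These cells oxidise glutamine as well as glucose, and peroxide can affect glycolysis, aconitase and NAD supply. A change in oxygen consumption could not be assigned to PDH.

Measuring the whole complex's activity with substrates supplied avoids both ambiguities. An immunocapture kit that follows NADH production also washes away lactate dehydrogenase, and one plate should cover four passages within the fortnight.

The remaining risk is that extraction changes the state being measured. Phosphorylation can drift, and reducing agents can reverse some oxidation. Some reversal may occur in the assay anyway, so the result is best understood as capacity retained after extraction.

Buy the activity kit and skip the blots and Seahorse. Assay peroxide, vehicle and dichloroacetate samples fresh, extracting cold with phosphatase inhibitors and ATP depletion, and without added reductant or an activating phosphatase step. Load equal protein within the kit's linear range.

For each passage, divide the background-subtracted peroxide rate by its vehicle rate, then take the geometric mean of the four ratios as the model's multiplier. Enter up or down if its confidence interval, calculated on the log scale, excludes one. Otherwise enter unchanged, carrying the interval as the uncertainty.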